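Light scattering is meant to tell biochemists when proteins assemble into filaments. Yet an actin-like protein from a salt-loving microbe can assemble well enough to be spun down while giving no detectable signal. Its filaments probably have to gather into bundles before the instrument sees them.

Any test that depends on a further event can overlook the first. Consider a question from animal behaviour.

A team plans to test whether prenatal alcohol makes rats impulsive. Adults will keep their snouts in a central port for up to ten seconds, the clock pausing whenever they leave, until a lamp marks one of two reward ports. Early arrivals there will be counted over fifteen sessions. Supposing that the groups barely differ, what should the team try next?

Arriving takes more than setting off, and a tally of finished acts loses all those cancelled midway. Leaving too soon corresponds to forming a filament, and reaching the reward port to forming a visible bundle. Exposed rats that often start and then retreat would seem more patient than they are.

The biochemist adds a crowding agent to bring out the signal. This team need only reopen its central-port records. It should count quick withdrawals and returns before the cue as a main measure, beside early arrivals. These false starts are several times commoner and can separate groups that arrivals cannot. After removing sensor flicker and lengthy absences with group labels hidden, it should report both rates per trial, keeping long holds apart so that easy trials don't dilute a difference.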